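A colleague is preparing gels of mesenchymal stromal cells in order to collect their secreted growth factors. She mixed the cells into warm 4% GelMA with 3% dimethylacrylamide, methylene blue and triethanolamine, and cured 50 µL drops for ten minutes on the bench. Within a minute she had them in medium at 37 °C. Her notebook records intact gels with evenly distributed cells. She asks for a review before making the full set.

The temperature needs to change before she scales up. An intact gel can still hold most of its dimethylacrylamide as free monomer, which harms cells much more readily when they are warm. Her quick transfer heated them before it could diffuse away, and losing half or more would be unsurprising.

She should lower the dimethylacrylamide to 2% or less, add fresh cells to cooled but still pipettable ink, and cure at 4 °C. Two ten-minute washes should follow, also at 4 °C, with about 3 mL per drop. The gels can enter the incubator after a further exchange of medium.

Because cold slows crosslinking and also sets gelatine physically, she should verify that a cell-free drop stays whole for an hour at 37 °C. Prior chilling makes certain GelMA recipes stiffer, so she needs a constant cooling period and stiffness measurements for both procedures.

Cold protection is not established for stromal cells. She should confirm their cold tolerance and stain gels from both procedures immediately, the next day and after a week, since some death is delayed.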